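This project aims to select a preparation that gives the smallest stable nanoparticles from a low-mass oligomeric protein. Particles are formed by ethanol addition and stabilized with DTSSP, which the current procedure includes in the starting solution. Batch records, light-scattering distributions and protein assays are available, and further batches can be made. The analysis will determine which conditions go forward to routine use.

Crosslinker timing and dose will be the primary factors, because DTSSP present during desolvation can increase size instead of capping it. Comparing only early doses could miss the best preparation. Reference batches will therefore be desolvated without DTSSP, pelleted, resuspended in amine-free buffer and then crosslinked.

With ethanol held at 4:1, we will plot replicate batch diameters, measured in one buffer, against early dose. We expect the reference to be smallest, although generality across proteins is unestablished. If its cores redissolve, we will select the lowest early dose that preserves them.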